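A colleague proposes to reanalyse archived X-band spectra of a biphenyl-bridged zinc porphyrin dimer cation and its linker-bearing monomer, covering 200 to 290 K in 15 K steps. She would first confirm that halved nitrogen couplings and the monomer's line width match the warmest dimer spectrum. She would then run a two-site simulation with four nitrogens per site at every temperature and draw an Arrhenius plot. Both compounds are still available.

Hopping between equivalent porphyrins averages every hyperfine coupling, including the proton couplings of about 1 MHz that these spectra leave unresolved. Her opening check offers no protection, since it passes for these cations while nitrogen-only exchange simulations can still fit poorly, even for the monomer. Adding protons improves the fits, although she should not present that as proof of more accurate rates.

She should record frozen-solution ¹H ENDOR of both compounds and simulate it with distributed point dipoles. DFT assigns the linker too much spin, so she should preserve the pattern within each fragment and adjust the fraction on the porphyrin. The five largest isotropic proton couplings then join the nitrogens in the exchange model. Refitting the monomer with that model at 10⁻¹⁰ MHz is one route to a fixed residual width at each temperature, leaving only the rate free.

Anisotropic broadening spoils fits near 200 K. I would approve the revised analysis from 230 K upward, provided that near-infrared bands confirm localization and a similarly sized delocalized dimer stays unbroadened there.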